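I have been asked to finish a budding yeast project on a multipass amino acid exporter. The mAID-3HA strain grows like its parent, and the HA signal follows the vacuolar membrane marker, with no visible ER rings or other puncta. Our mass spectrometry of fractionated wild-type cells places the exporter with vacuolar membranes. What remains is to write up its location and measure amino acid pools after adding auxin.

Would I need another strain? I would if the degron fusion were my sole evidence of location, since such fusions can get stuck in transit without slowing growth. But the wild-type fractionation involved no tag, and my images agree with it. An epitope-only knock-in would answer a settled question.

I will report the vacuolar membrane and carry on with this strain. After confirming degradation by blot, I will measure amino acids in tagged and parental cultures, each with and without auxin, to separate depletion from tag and drug effects.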